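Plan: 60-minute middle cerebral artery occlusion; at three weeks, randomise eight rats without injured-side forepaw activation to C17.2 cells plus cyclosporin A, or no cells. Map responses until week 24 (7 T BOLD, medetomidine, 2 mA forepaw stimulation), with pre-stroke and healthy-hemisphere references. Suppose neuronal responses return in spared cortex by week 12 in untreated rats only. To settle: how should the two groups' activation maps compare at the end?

All eight rats start without an injured-side response. By week 12, forepaw input again drives neurons in the untreated animals only, so the maps should diverge if BOLD follows that activity.

BOLD depends on a vascular response, so could damaged vessels hide the recovery? For both groups to look silent at the end, vessels in the recovered cortex would have to remain almost unresponsive nearly six months after a one-hour occlusion, and at least twelve weeks after neuronal responses returned. Uncoupling is most likely in the first days to weeks, and in the infarct and its immediate border. Here the responding neurons lie in spared, reperfused cortex, with months for oedema to clear and vessels to remodel. Some residual impairment could make the response smaller or delay its detection by a session, but is unlikely to erase it through week 24.

The stimulation and sedation suit the measurement. A 2 mA forepaw stimulus under medetomidine normally gives a clear response at 7 T. The healthy hemisphere shows whether each session worked, and the pre-stroke map shows where to look for returning activation.

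In the treated rats, there is no restored neuronal response to drive a signal, so their injured side should stay silent. With about four rats per group, show each animal's time course, and describe the difference as belonging to the combined cell and cyclosporin A treatment.

At week 24, the untreated rats should show renewed activation in spared forepaw somatosensory cortex on the injured side, probably weaker or less extensive than before the stroke. The treated rats should still show none there, and both groups should retain normal activation in the healthy hemisphere.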